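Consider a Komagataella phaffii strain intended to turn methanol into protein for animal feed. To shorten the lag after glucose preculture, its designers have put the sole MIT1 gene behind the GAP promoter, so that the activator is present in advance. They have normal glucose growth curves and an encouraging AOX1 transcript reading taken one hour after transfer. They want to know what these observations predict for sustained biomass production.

Start with the activator level A, its synthesis rate s, and a rate constant k for degradation and dilution. In a simple model, dA/dt = s − kA, so A approaches s/k.

Methanol sharply raises s for native MIT1. Under GAP, A starts high, but s can fall. The curves can therefore cross, and an early lead says little about sustained supply. Too little Mit1 weakens both alcohol oxidase, which makes formaldehyde, and dihydroxyacetone synthase (DAS), which consumes it. Expect one copy to give slow growth and delayed clearance. The procedure follows from this.

1. Since copy number changes supply, build strains with one, two, and possibly three verified copies. Use a deletion complemented under the native promoter as the control. Its induced level is the benchmark.

2. Since the curves can cross, measure MIT1, AOX1, DAS, and FLD1 transcripts before transfer and hourly for four hours. Calculate ΔCt = Ct(gene) − Ct(ACT1), then subtract the glucose-grown control's ΔCt to obtain ΔΔCt. With near-perfect amplification efficiency, relative expression is 2^(−ΔΔCt). Sharing one calibrator preserves differences between strains.

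3. Since adding copies does not add regulation, compare transcripts after two to three hours in 0, 0.01, 0.1, and 1% methanol. Native AOX1 and DAS expression peaks around 0.1%.

4. Since slow growth initially resembles none, follow cultures for several days, choosing later sampling times from a pilot.

5. Since transcripts do not establish metabolic balance, measure formaldehyde. Mix supernatant 1:1 with Nash reagent, incubate for 30 minutes at 30°C, and read at 410 nm against 0.04–0.2 mM standards, diluting as necessary. A brief peak is normal, persistence suggests imbalance, and absence without growth suggests little oxidation.

6. Since excess activator is not always harmless, select the lowest dosage matching control growth and clearance. Two copies may suffice, but retain the native promoter if the concentration response matters.

The supporting evidence is limited to batch culture, and formaldehyde toxicity remains an unproven explanation for slow growth. Confirm the dosage under your production conditions.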